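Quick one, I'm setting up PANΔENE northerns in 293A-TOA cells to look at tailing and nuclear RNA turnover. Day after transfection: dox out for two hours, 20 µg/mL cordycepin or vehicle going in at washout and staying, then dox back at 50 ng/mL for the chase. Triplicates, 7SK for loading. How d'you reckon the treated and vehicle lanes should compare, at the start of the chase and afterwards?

I'm starting from the timing: cordycepin is present throughout the pulse, so essentially all the reporter I'm following is made under the drug. Its triphosphate gets incorporated by poly(A) polymerase and leaves no 3′ hydroxyl for further extension. PANΔENE lacks the element that protects its tail, and its rapid nuclear decay is promoted by PABPN1-dependent tail extension. Blocking that extension should therefore both shorten and stabilise it.

My main hesitation is that a chain terminator could also stop transcription of the reporter. At 20 µg/mL, roughly 80 µM, some loss of synthesis is plausible. But polyadenylation is considerably more sensitive than polymerase II elongation, and this transcript is only about a kilobase long and strongly induced. Inhibition would have to be nearly complete to leave me without a measurable band, which seems unlikely. Partial inhibition would lower the starting signal, but it wouldn't explain slower loss of full-length RNA after doxycycline has shut the promoter off. I'd therefore normalise each series to its own time zero. The 7SK pool is abundant and stable enough that a few hours of treatment should barely move it.

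At the start of the chase, I'd expect the vehicle lanes to show a broader, slower-migrating signal from normally and extensively tailed RNA. The cordycepin lanes should show a tighter, faster-migrating band with short tails and little of the upper smear. It could be as strong as the vehicle signal or stronger, though I wouldn't rely on that, because reduced synthesis and reduced decay pull in opposite directions.

Afterwards, I'd expect most of the vehicle signal to disappear quickly, largely within the first hour or so, while the short cordycepin band persists with a clearly longer half-life. RNase H with oligo(dT) should collapse both to about the same size, confirming that the mobility difference lies in the tail.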